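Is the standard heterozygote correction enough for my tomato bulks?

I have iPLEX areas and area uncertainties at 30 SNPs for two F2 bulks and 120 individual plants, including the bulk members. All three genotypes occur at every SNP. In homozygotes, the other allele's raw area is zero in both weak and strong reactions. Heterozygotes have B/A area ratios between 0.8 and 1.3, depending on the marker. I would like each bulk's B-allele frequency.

Estimate the imbalance separately for each SNP, as k = the mean of area_B/area_A in heterozygous plants. Then calculate each bulk's frequency as area_B/(area_B + k × area_A). With k = 1.2, for example, areas of 18 for B and 15 for A give 0.5. That standard correction suits your data.

It falls short when absent alleles pick up small areas, scattering homozygotes inward, or when homozygote means lie away from 0 and 1. In that situation, you would subtract each peak's uncertainty from its area before taking the proportion, and interpolate pools between all three genotype means.

Your homozygotes, however, give zero for the other allele even in weak reactions. They already sit at 0 and 1, so there is no scatter to remove and no endpoint to repair. Subtraction could only trim real peaks, including a faint minor allele in a bulk.

Go ahead with raw areas, exclude failed reactions as usual, and compare the answers with allele counts from the bulk members.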